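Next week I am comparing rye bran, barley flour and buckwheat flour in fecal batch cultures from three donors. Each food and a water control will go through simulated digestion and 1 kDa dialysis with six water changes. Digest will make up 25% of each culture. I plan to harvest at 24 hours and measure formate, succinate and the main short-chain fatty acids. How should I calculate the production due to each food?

Add a sampling point immediately after inoculation, for every vessel from every donor. Even thorough dialysis can leave acids in a digest, so a final excess over water could be something you pipetted in. Suppose formate ended at 6 mM with rye while the control stayed at 1 mM. You would claim a 5 mM gain, yet a start of 8 mM would mean a 2 mM loss.

Spin the initial samples down at once and freeze the supernatants. Collect more at about 5, 10 and 16 hours, because formate and succinate may peak early.

Within each donor, calculate each acid's response as (food final − food initial) − (control final − control initial). Present this net effect with its uncertainty and the initial values.

Also assay each uninoculated digest. One quarter of its concentration, plus what the medium and stool contribute, should match your initial reading. Evidence on how much acid survives dialysis is limited and supports no standard correction, so this check tells you what happens with your own foods.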